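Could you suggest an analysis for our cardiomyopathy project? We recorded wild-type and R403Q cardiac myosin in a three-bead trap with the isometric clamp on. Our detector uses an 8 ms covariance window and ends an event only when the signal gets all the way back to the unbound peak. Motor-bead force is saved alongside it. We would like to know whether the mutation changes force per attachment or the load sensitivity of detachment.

Repair the event list before comparing the proteins. Even your strict detector can be fooled, because clamped attachments can contain covariance spikes that reach the unbound peak. The resulting pieces are too short, and early pieces read too little force because their "baseline" is taken while myosin is still pulling.

1. Export every candidate with no minimum duration.
2. Establish the resting motor-bead force and its noise from long unbound periods nearby.
3. Fuse two candidates if they lie less than 16 ms apart (two windows) and the force between them stays outside that resting range. If either test fails, leave them separate. This is the step that matters most.
4. Now reject events under 16 ms, and allow for this dead time in the rate fits.
5. Take mean force from 2 ms after binding to 2 ms before final release, subtracting the level to which it then settles.

Nobody has established how often these spikes occur, so don't assume they cancel between proteins. Report the fraction fused for each, and show both fits with and without fusion.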